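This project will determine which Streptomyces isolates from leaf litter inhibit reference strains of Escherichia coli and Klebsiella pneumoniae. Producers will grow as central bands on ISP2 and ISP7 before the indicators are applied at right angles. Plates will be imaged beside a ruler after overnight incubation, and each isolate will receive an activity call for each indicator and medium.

We will score every streak from end to end against replicate producer-free controls, all swabbed evenly on matching agar. Indicators can survive beside a producer yet fail farther away, so the adjacent gap alone could yield false negatives. Each stretch showing no growth, or thinning beyond control variation, will be measured as its ending distance minus its starting distance from the producer. Complete and partial inhibition will be summed separately. Isolates with distant inhibition will remain candidates and be retested. An inactive call will require growth matching the controls at every position.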